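# Oil from an infused surface can widen the contact angle range on the opposite solid

When an aqueous bridge is slowly stretched and compressed between an oil-infused surface and hydrophobic silanized glass, oil travels along the bridge to the glass, yet the glass does not become slippery. Its contact angle covers a wider range than between oil-free plates and changes steadily with the gap, without advancing or receding plateaus. The infused end does most of the sliding at a nearly constant angle, while the contact line on the glass barely moves. Treating the glass as lubricated, or keeping its dry angles, therefore underestimates the range.

One possible cause is an oil ridge that pins the contact line. Alternatively, a thin oil film cloaking the bridge may lower its surface tension so that existing pinning spans more angles, while sliding at the infused end keeps the glass from reaching its plateaus. Both may act together.

Whichever is right, measure the solid's angles in the bridge with oil present, and track angle and contact radius separately at both ends. This approach captures the unequal response, although its predictions have not been compared with those from dry angles.

To screen another solid or oil, slowly cycle a drop's volume on the solid until its edge advances and recedes, before and after a little oil reaches it. Repeat on several spots, alongside oil-free controls cycled equally long. If the range widens beyond control drift and scatter, discard the dry angles; this does not identify the cause. If it narrows or stays unchanged, measure the bridge itself before treating the solid as slippery or dry, because the bridge may deliver a different amount of oil.

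The effect is established for a slowly cycled, roughly 10 µL glycerol–water bridge with 20 cSt silicone oil and one silane coating, with either plate on top. The wider range does not bring large force swings. Other oils, coatings and speeds may behave differently, so check them too.

Dry angles remain right between two oil-free plates and for drops that oil has not reached. Treating both ends as slippery is right between two well-infused surfaces. When oil can cross to a plain solid, do not assume it lubricates, and use angles measured in the bridge with that oil present.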